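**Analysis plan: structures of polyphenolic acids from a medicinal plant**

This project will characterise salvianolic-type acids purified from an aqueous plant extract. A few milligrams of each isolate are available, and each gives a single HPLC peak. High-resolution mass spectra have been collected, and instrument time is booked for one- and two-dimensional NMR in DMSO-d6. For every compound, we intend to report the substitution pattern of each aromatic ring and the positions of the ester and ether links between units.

The first C–H count will be treated as a lower bound. In these compounds, aromatic and oxymethine signals can become too broad to see in a spectrum that otherwise looks excellent, so a trisubstituted ring may be mistaken for a tetrasubstituted one. Carbon signals can also be lost, which means that a blank region in a room-temperature HSQC does not prove a C–H group absent.

1. We will derive each formula from the accurate mass and calculate missing H = formula H − observed C–H − exchangeable H. Unexplained hydrogens will not be assigned to hydroxyls by default.

2. We will integrate the DMSO-d6 spectrum against a sharp one-proton signal and list any couplings without partners. Isolates whose assignments already satisfy the formula will go directly to step 6. If both proton and carbon counts are about half those expected, we will consider symmetry.

3. For the rest, we will add a few microlitres of D2O to the same tube, reacquire and recount. This is the essential step. OH and COOH signals will vanish, but the purpose is to find signals that appear. Broad new peaks will be included, with no expectation about their number.

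4. Where carbons or correlations remain missing, we will record HSQC and HMBC warm, beginning at 328 K, and obtain carbon shifts from the cross-peaks.

5. If broadening persists, we will try methanol-d4 or acetone-d6 and retain whichever conditions give the fullest spectrum.

6. We will then assign ring substitution and connect the units by HMBC, using NOESY where correlations across an ether are lacking. Recovered protons will receive particular attention because they may flank the linkage.

A structure will be accepted only when every atom is accounted for and every coupling has a partner. The evidence for these conditions is narrow and the cause of the broadening is unconfirmed, so we will compare spectra before and after each change and adjust as needed.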